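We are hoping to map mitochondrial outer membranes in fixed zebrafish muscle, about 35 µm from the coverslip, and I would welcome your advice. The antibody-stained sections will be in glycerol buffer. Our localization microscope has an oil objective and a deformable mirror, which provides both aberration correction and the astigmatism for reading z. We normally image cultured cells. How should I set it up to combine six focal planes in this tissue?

Plan to increase astigmatism with depth on top of the correction, simulating the point spread function to choose amplitudes that keep width difference against z on the same curve. In glycerol-mounted brain under oil objectives, fixed astigmatism loses z encoding tens of micrometres in, despite correction, and planes will not stitch.

Muscle may differ, so scan tissue-embedded beads through known z steps near the coverslip and at 35 µm, using your usual correction and astigmatism. Compare slopes, allowing for focal shift. If the deep one is clearly flatter, go with the simulated amplitudes.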